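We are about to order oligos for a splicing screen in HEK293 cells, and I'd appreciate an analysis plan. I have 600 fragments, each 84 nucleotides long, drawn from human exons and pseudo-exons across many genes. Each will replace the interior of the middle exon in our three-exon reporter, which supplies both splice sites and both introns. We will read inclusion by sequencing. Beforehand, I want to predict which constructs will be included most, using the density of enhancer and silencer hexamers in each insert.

Insert density is the right starting predictor here. It falls short when the question is whether a candidate is a real exon at its native locus. There, backgrounds differ, and real exons tend to stand out from their own introns, so it pays to compare exon coverage with flank coverage.

Your reporter supplies the introns for every construct. The fragments leave their genomic neighbors behind, so scoring against those neighbors would bring in sequence that the reporter transcript never contains. Scoring against the reporter's introns would apply one baseline to everything and add nothing to either motif ranking. Proceed as you intended.

1. Choose an enhancer list and a silencer list, preferably hexamer collections that combine several sources. Fix them before you see any inclusion data.
2. Write out each assembled middle exon in the transcribed orientation. Scan the insert together with five reporter bases on either side, so that you catch hexamers created at the joins.
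3. For each list, mark all insert positions lying within a match. Count a position once, however many matches overlap it, and divide the total by 84.
4. Flag inserts that contain or create strong splice sites, since they may yield products other than simple inclusion or skipping.
5. Rank the constructs on each density. Predict the most inclusion where enhancer coverage is high and silencer coverage is low.
6. Add control inserts known to be included and skipped in this reporter, and run replicate transfections. Calculate inclusion as included reads divided by the sum of included and skipped reads, using a barcode in an outer exon to assign skipped products.
7. Check the rank correlation of each density with inclusion. If you want a single predictor, fit both densities together and evaluate it on held-out inserts.

Expect exceptions, because coverage ignores motif strength, position and RNA folding. Your conclusions will describe how the fragments behave in this reporter.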